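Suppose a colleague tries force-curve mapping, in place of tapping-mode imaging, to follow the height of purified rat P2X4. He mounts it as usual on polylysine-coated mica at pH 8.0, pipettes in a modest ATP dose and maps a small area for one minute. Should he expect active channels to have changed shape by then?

He could see nothing even with healthy protein. P2X4 prepared this way can require minutes and high ATP doses, and changing the imaging mode leaves that preparation in place.

The channel responds within seconds on KCl-treated, uncoated mica at pH 7.4 when caged ATP is released by UV, though buffer and delivery may share the credit with the surface. Many particles move, which may defeat slow mapping. He should switch to that preparation, include a UV-only control, and use faster imaging if his maps cannot follow the particles.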